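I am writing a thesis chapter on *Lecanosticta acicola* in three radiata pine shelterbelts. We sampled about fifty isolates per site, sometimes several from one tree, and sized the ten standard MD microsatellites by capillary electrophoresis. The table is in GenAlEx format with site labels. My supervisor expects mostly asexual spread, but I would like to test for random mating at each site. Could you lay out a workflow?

The most important step comes before importing, because your ten columns represent at most eight independent loci. MD11 is nested in MD1, and MD6 overlaps MD10. Each pair stays together through meiosis, whereas the permutation test separates it. This raises the standardized index of association, r̄d, and could falsely confirm your supervisor's expectation. The formula implies an increase of around 0.04 for equally variable markers and complete redundancy, and less for partial redundancy. Clone correction leaves this bias in place.

1. Align the primers or flanking sequences to an assembly, and group any nested, overlapping or adjacent markers. The known overlaps come from one reference assembly, so confirming them is worthwhile. Separate contigs do not guarantee independence.
2. Retain either MD1 or MD11, either MD6 or MD10, and the remaining six. Prefer dependable scoring first, fewer missing calls second and higher diversity third.
3. Import the reduced table with poppr's `read.genalex`, so that multilocus genotypes are defined from the retained markers, and separate the sites with `popsub`.
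4. Use `genotype_curve` to check that the number of genotypes levels off as loci are added.
5. Use `clonecorrect` to keep one representative of each genotype per site.
6. Run `ia(x, sample = 999)` on each site's full and corrected data. Make the corrected result your main one.
7. Repeat from the import with the opposite member of each pair. The conclusions should agree. If significance appears only when both members are included, suspect redundancy.

Association that survives may reflect clonality, but mixed lineages or recent admixture can also produce it. Test within lineages where you have enough isolates, and check any ancestry claims against genome-wide SNPs, since eight markers can miss admixture. In your discussion, do not assume that earlier ten-marker conclusions are wrong, because the inflation is predicted and has not been measured.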